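A microbiologist naturally assumes that diluting cells in saline does nothing to them. Yet yeast mutants unable to make the sugar trehalose can die in it, probably from osmotic shock. Even the "untreated" sample loses cells before its colonies are counted. A control that passes through the procedure can be changed by it.

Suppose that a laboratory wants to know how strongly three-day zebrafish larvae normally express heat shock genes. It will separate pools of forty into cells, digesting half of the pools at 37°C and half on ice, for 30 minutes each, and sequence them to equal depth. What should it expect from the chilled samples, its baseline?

Here too the reference is handled alive, and so can respond before it is measured. The icy digest is the seemingly harmless saline, although the error runs the other way: colony counts fall, whereas stress RNA rises. Expect less transcription than in the warmth, but still some from heat shock genes, plus others specific to cold. Equal readings could make an artifact look natural.

To establish their origin, add 10 mM 4-thiouridine during digestion, away from light. This RNA building block enters new transcripts and, after treatment with iodoacetamide, appears in sequencing as T-to-C changes. Keep an unlabeled digest for background, and label intact larvae for the same half hour. Genes heavily marked only in digested samples are the ones to blame on the procedure.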